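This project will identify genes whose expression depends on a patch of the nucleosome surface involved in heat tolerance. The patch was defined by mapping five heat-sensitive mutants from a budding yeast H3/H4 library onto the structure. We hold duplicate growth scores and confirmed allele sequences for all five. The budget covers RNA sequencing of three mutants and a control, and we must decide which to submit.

Selection will be based on reconstructed strains. Library stocks may carry secondary mutations or have diploidized, so choosing the three lowest scores could produce expression profiles unrelated to the patch. Replicate cultures would share the error.

Each allele, and a wild-type cassette, will be integrated into a fresh haploid and verified by flanking PCR and sequencing. The deletion of the other H3-H4 locus will then be crossed in. Because diploidized cells can mate normally, parents and final isolates will undergo flow cytometry beside haploid and diploid references. Three independent isolates per allele will be frozen promptly and scored at normal and high temperature.

An allele will qualify if heat sensitivity recurs across isolates and segregates with it. We will redraw the patch and rank candidates from the new scores, which may move in either direction. The independent isolates will serve as sequencing replicates.

There is too little evidence to predict how many library hits will hold, so all five will be rebuilt. Discrepancies will be reported without assigning a cause, since strain background could also explain them.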